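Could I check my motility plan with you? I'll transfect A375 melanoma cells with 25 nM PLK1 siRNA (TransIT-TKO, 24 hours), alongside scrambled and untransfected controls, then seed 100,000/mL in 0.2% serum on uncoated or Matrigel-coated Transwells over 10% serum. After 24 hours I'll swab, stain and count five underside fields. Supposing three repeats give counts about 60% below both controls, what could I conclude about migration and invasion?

The reagent to think hardest about is the siRNA itself. PLK1 is needed to complete mitosis, and depleting it in a fast-dividing line such as A375 causes mitotic arrest followed by apoptosis. Your assay spans 24 to 48 hours after transfection, just when that should develop. Arrested cells round up and crawl poorly, while dying ones detach and are lost during staining. If only 40% remained fit to cross, you would get your whole result without any change in their motility, and that is quite plausible with good knockdown. Seeding equal viable numbers would not fix it, because arrested cells still exclude dye and die later.

The transfection reagent and low serum may add stress, but agreement between scrambled and untransfected controls argues against much delivery toxicity. Neither control captures death caused by losing PLK1. Nor will 0.2% serum reliably prevent entry into mitosis, since these BRAF-mutant cells are already cycling and have 10% serum below them.

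You could conclude that PLK1 siRNA reduces the number of cells recovered on the underside, but not that it specifically impairs migration or invasion. Arrest and death probably explain much of the drop. An equal fall with and without Matrigel also gives no evidence of an additional invasion defect. Confirm knockdown and measure viable number, cleaved caspase-3 and phospho-histone H3 in parallel wells with matching medium and timing. To test motility itself, track living interphase cells by time-lapse, or repeat the Transwells with every group held outside mitosis by a verified thymidine block.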